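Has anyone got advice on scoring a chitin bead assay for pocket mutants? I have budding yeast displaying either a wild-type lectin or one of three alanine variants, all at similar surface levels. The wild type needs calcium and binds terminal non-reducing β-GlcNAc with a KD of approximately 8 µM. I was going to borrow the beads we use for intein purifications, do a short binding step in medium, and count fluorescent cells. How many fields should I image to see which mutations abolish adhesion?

About ten per condition is reasonable, but pretreat the beads with chitinase or even your wild type may look dead. Those beads work for intein purification because that tag binds along chitin chains. Your protein needs their ends, and too few may be exposed for multivalent attachment. Extra imaging cannot fix that.

Establish the assay using wild-type and non-displaying yeast, each on untreated and partially digested beads. Use a preparation with both endo- and exochitinase activity. As a provisional recipe, take 0.1–1 mg/mL at 25 °C and pH 6, and stop portions at 15, 60 and 240 minutes by washing exhaustively. Washing also clears inhibitory sugars. Pick the weakest treatment that resolves your controls while the beads keep their shape.

Now run all variants on that one batch, with untreated beads alongside and 10 mM CaCl₂ throughout. After two washes, divide bead-bound cells by all cells counted. Do not mistake yeast sticking to each other for bead binding.

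This advice rests on a single lectin and resin source, so interpret the mutants only once your wild type binds and free GlcNAc competes it off.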